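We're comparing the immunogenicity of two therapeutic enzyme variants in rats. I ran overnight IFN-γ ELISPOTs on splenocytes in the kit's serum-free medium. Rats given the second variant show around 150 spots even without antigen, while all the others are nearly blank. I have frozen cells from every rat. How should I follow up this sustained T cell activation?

First test whether the medium produced those spots. An ingredient can stimulate cells primed by one variant while leaving other groups blank. Divide every rat's thawed cells between kit medium and RPMI with glutamine, nonessential amino acids, pyruvate and antibiotics, but no serum or other protein. Run no-antigen, irrelevant-antigen and matching-antigen wells in both for up to 24 hours. Evidence comes from only a few mice, so check rat cell viability and a positive control. If background recurs only in kit medium and antigen-specific responses survive, adopt RPMI throughout. Persistence in both leaves activation plausible but unproven.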